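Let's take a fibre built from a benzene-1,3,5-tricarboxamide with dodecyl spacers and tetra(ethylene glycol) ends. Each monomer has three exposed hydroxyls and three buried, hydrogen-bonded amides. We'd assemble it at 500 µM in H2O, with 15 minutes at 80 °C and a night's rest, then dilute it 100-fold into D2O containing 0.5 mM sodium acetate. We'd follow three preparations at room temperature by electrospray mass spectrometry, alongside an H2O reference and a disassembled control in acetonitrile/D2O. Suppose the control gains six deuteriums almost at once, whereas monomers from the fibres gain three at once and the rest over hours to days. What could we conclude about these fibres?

I start with the count. Three immediate deuteriums fit the exposed hydroxyls, and three slow ones fit the amides. The control shows that all six sites can exchange quickly and keep their label through electrospray. Its solvent differs, but unprotected amides near neutral pH should also exchange within roughly seconds to minutes in water, far short of days.

Could the label itself change the fibres? Deuteration slightly alters hydrogen bonding, and D2O slightly alters hydrophobic association, so rates might shift modestly, perhaps severalfold as a rough upper estimate. Creating the observed separation would take orders of magnitude. Besides, the slow molecules are precisely those whose amides still carry hydrogen. I would report the rates as applying in D2O, without doubting the protection.

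I also wonder whether dilution to 5 µM dissolves the fibres. Any substantial freely dissolved population would show six deuteriums at the first time point. Seeing three instead means that most molecules remain assembled.

I would conclude that the fibres have a hydrated periphery and an interior that shields the amides from water, yet are dynamic enough for those amides to become exposed over hours to days. That fits hydrogen-bonded stacks within a hydrophobic dodecyl pocket. Exposure could come from monomers leaving and rejoining or from local opening that admits water. A direct shift from three to six deuteriums would favour whole-monomer exposure, whereas substantial four- and five-deuterium populations, beyond those expected from the 1% residual H2O, would favour stepwise exchange within the fibre.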